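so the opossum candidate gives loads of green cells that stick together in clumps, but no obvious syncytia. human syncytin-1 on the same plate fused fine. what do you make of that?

My best guess is that it reaches the surface and binds something on neighbouring cells, but isn't being triggered to fuse. Clumping alone is weak evidence of that, though. Syncytin-1 shows that the assay works, but your candidate may have different requirements. Assuming it's an Env, I'd consider these in order.

1. The receptor may be a poor match. Overlay transfected cells on opossum kidney (OK) cells and a few lines from other species.
2. It may not be activated. Blot for SU/TM cleavage and co-express furin if you see mostly precursor. Also try shortening the cytoplasmic tail, which unmasks fusion in many Envs, and a two minute pulse at pH 5, scoring a few hours later.
3. The clumps may be sick cells. Check with a viability dye, and if so, use a quarter of the DNA and look at 24 hours.
4. Small syncytia may be hiding in the clumps. Trypsinise, replate sparsely and stain nuclei, or mix split GFP populations.

I'd start with viability and replating, since both are quick, then put the OK overlay, tail truncation and acid pulse on one plate. Include GFP alone to check that the clumping depends on your candidate, and use an untagged construct. If your green comes from a downstream IRES-GFP, also test the ORF alone, with GFP in parallel wells. That cassette can hide weak fusion even in green cells, though it's unclear how often this affects Envs.

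If all that fails, test whether it supports pseudotyped particle entry, which can reveal activity that syncytium assays miss.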